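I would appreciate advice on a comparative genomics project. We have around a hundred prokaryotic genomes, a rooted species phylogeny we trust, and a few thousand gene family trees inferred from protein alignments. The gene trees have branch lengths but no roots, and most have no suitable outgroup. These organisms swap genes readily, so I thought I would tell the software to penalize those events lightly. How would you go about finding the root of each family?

I would raise that penalty. In duplication-transfer-loss parsimony, costs of 1 for loss, 2 for duplication and 5 for transfer give better roots than 1/2/3 or 1/2/2, even in organisms that exchange genes constantly. Nothing is established about going higher. Just as importantly, use parsimony only on families with few transfers. Errors in inferred trees displace its roots, and abundant transfer sends them toward the tips despite tuning.

Here is the order I would work in.

1. Give every family a provisional root by minimal ancestor deviation (MAD). Writing d for path length and a for the common ancestor of leaves i and j under a trial root, choose the position that minimizes the root mean square of 2d(a,i)/d(i,j) − 1 over all pairs. Transfer and reconstruction error disturb this comparatively little.

2. Reconcile each rooted tree with your species phylogeny and calculate transfers per leaf. Treat the figure as approximate, since both the costs and mistakes in the tree influence it.

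3. For families with up to about 0.05 transfers per leaf, substitute the best parsimony root under 1/2/5. Allow up to 0.1 only if the trees are almost free of error. Leave all the others as MAD rooted them, even where another root has a slightly better reconciliation score.

4. For widely distributed families, divide the number of leaves on the smaller side of the root by the number on the larger side. These ratios should be broadly like that of the species phylogeny, unless transfers often cross its basal split. Much smaller ratios suggest that roots have slipped outward.

That last check is only indirect evidence. MAD also becomes less reliable as evolution becomes less clocklike, so report roots as tentative in families with strongly accelerated lineages.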